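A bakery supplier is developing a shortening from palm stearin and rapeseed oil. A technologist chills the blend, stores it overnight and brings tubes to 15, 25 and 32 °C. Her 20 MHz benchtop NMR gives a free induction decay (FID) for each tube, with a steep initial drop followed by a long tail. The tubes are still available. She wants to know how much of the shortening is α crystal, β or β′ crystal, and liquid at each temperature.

**1. What is the usual fit, and why can it mislead her?**

It uses one Gaussian for α, one damped sinc for β/β′ and one liquid term. A single sinc probably cannot describe real β/β′ crystals, so the Gaussian absorbs the remainder. Up to a quarter or so of the signal can become false α, enough to misidentify the dominant form in partly melted fat. An α time constant of 8–10 µs is a warning.

**2. What should she do instead?**

She should record about 100 µs of FID followed by a CPMG echo train covering the liquid decay, which helps separate liquid from semisolid. She then fits the whole decay by non-negative least squares, freeing only the amplitudes of these functions:

- α uses exp[−½(t/T)²], with 20 linearly spaced T values confined to 11–13 µs.
- Oscillating β/β′ uses exp[−½(Bt)²]·sin(At)/(At), with 40 linearly spaced A values from 0.145 to 0.190 rad/µs.
- Non-oscillating β/β′, semisolid and liquid each use 100 exponentials, exp(−t/T), logarithmically spaced over 17–45 µs, 50 µs–2 ms and 2 ms–1.2 s respectively.

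She fixes B after minimising residuals on a well-tempered sample, expecting about 0.060–0.067 µs⁻¹. Each fraction is its class's summed amplitude divided by the total, with both β/β′ families pooled and semisolid reported separately.

**3. How can she check the answer?**

She fits the FID alone to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with all parameters positive and free, and calculates M₂ = 1/T² + A²/3. About 0.007 µs⁻² indicates α, while 0.014–0.016 µs⁻² indicates β/β′. Replicate tubes matter most at low solids, where scatter can reach several percentage points.

The fractions are semi-quantitative, can err in either direction and do not separate β from β′. Support is thin beyond cocoa butter, so she should confirm representative samples by X-ray diffraction.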